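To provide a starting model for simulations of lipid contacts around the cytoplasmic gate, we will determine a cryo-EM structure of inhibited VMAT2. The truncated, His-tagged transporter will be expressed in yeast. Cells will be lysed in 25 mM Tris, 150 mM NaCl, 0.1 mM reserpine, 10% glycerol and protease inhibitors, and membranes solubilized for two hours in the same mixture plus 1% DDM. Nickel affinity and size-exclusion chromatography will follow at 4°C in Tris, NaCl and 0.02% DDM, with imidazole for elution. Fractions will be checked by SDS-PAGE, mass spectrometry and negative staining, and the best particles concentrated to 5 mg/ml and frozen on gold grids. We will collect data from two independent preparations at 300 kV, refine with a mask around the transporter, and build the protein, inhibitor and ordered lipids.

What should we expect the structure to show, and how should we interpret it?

The main risk is that this gives a good map of VMAT2 with no reserpine in it. Reserpine binds the cytoplasm-facing state, and its tight binding is strongly promoted by a proton gradient. Here it first meets the transporter during lysis, with no added ATP to sustain a gradient, and DDM then removes any that remains. The protein may stay lumen-facing or occluded, with its cytoplasmic gate shut. Two hours at 0.1 mM could capture some molecules through spontaneous conformational changes, so I would call low occupancy a serious possibility rather than a certainty, especially as labs differ on whether such preparations end up drug-free.

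Omitting reserpine from the columns matters less, since the tight complex dissociates very slowly once formed, although loosely bound drug would wash away. The planned checks would not reveal an empty transporter: gels, routine protein mass spectrometry and negative staining report identity and particle quality, and two preparations could reproduce the same unbound state. Small particle size may limit resolution, but that would be obvious. It is easier to be misled by building reserpine into weak cavity density, or lipids into what is really DDM, and then carrying both into a simulation.

I would expect a lumen-facing or occluded, possibly empty transporter, and would treat it as inhibited only if both maps show an open cytoplasmic pathway and density covering reserpine's fused rings and trimethoxybenzoyl group. Before freezing, quantify reserpine in an extract of the final protein by LC-MS, against a matched detergent blank. If there is much less than one drug per transporter, the sample is unlikely to supply the inhibited starting model, and a closed gate should not be attributed to reserpine.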